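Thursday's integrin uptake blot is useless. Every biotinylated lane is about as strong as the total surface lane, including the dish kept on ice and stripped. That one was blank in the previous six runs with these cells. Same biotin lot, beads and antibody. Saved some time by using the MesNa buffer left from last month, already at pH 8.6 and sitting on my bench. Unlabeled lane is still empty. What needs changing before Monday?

Make the MesNa fresh. Thiols oxidize quickly at pH 8.6, so month-old buffer will leave surface biotin intact, just as your ice control shows.

1. Dissolve MesNa immediately before use at your usual concentration, typically 50 mM in 50 mM Tris and 100 mM NaCl. Confirm pH 8.6 when cold.
2. Strip as in your successful runs, typically three 15-minute rounds on ice.
3. Wash, then quench with fresh 20 mM iodoacetamide for 10 minutes before lysis.

If time allows, compare two labeled dishes kept on ice, one stripped and one not. Expect at least 95% removal, and try a new bottle of MesNa if it falls short.

To save time in future, store the buffer without MesNa and keep preweighed tubes of dry powder ready.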